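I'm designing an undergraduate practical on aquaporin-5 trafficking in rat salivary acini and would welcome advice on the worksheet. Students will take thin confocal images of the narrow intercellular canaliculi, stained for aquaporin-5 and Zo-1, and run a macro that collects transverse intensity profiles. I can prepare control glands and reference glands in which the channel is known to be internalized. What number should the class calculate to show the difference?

Try a junction-to-cytoplasm ratio first, and check it against two other scores before printing the worksheet. Students will want to measure the middle of the lumen, but for Bsep in duct-ligated rat liver that gives weaker separation, perhaps because a thin slice shows open space and transporter-poor microvilli as similarly dark. Salivary canaliculi could favor another score.

Use a few animals of each kind. Have the macro accept profiles with two matched Zo-1 peaks, a low valley and level tails. It should then rank them, with symmetry and valley depth counting equally, and save 20–30 per image. Leaving out the ranking can make controls look different from each other.

Total the aquaporin-5 on both sides in 0.5 µm windows over the peaks (M), 0.5 µm windows just into the cytoplasm (N), and 1 µm windows beyond those (F). Compute M/(N + F), center/cytoplasm and whole-profile variance from identical profiles. Keep selection automatic, since in liver hand drawing makes variance the winner.

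Give the class the score that best separates your reference glands from controls while keeping the controls together.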